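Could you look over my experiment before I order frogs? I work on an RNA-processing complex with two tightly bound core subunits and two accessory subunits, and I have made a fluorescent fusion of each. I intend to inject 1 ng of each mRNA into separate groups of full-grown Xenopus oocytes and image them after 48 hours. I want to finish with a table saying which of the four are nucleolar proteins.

Add embryos, or your table could exclude real residents. An oocyte's nucleoli are already built, and core positions may be filled by native subunits that seldom leave. Accessory subunits can light up while the core stays dark. Dyskerin fails this way in oocytes, yet accumulates in embryos.

Alongside your oocytes, inject 100–500 pg of each mRNA into one-cell embryos and image after gastrulation. Include fibrillarin as a positive control in both. Compare background-subtracted nucleolar and nucleoplasmic intensities, and treat oocyte negatives as unresolved. Embryos may not suit every core subunit, so let this pilot decide.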